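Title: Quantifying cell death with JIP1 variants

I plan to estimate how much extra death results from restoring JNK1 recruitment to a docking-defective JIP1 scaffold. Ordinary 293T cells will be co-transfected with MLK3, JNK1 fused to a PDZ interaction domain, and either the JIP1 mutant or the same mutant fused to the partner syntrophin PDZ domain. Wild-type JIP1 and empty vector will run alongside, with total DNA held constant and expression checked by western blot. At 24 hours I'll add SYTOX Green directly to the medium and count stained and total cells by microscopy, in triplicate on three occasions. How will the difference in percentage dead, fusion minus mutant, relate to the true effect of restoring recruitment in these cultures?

The difference should be a fair estimate of the extra death caused by restoring recruitment in these cultures at 24 hours, within the scatter of your three experiments.

Both arms receive the same MLK3, JNK1 fusion and total DNA, so death from transfection or kinase overexpression is accounted for by the mutant baseline. The cells' own JIP1 might support some signalling, but it too is present in both arms. To mask the effect, it would have to drive the pathway close to its maximum already, which is unlikely when a small endogenous pool faces heavily overexpressed kinases and scaffold. Your wild-type arm will also show how much room there is above the mutant.

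Adding SYTOX Green without washing keeps loosely attached dead cells in the well, and dividing by total cells allows for differences in cell number. Calculate fusion minus mutant for each occasion, then report the mean of those three differences, with a confidence interval, as percentage points of additional death across the culture.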